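Sugar surfactants carry bulky, water-soaked heads. These probably form an extra layer between oil and water, which the usual neutron scattering model leaves out. The calculated curve can still follow the data closely while overstating the area of the interface.

Models of microbial nitrogen conversion probably miss some oxygen traffic between nitrite and water. They too fit well, but can return different isotope effects for differently labelled waters. In both, an omission apparently resurfaces inside a fitted value.

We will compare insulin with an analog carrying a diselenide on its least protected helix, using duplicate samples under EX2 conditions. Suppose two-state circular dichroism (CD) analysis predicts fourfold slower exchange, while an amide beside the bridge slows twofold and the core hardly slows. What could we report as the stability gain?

Only the CD figure presupposes a single transition. Independent melting of the helix would be the overlooked layer or oxygen traffic, probably resurfacing as excess free energy. Reporting that figure would exaggerate resistance to complete unfolding.

Stabilizing a labile helix can shift CD substantially while scarcely helping the core. The evidence is narrow, but the supposed pattern points to a small global gain and a larger local one.

1. Check self-association and match conditions between methods.
2. Calculate protection factors, PF = k_intrinsic/k_observed.
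3. Report RT ln(PF_variant/PF_parent) for the most protected core amides as the global gain, labelling the CD value apparent.
4. List sites near the bridge separately, and test local stabilization by line widths and proteolysis.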